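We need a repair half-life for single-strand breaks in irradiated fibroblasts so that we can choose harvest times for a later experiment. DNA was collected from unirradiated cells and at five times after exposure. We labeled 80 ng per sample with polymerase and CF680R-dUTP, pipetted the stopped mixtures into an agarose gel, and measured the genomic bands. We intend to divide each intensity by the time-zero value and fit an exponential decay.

Begin with what emits light at the genomic position. Incorporated dye contributes S(t), while comigrating impurities from the CF680R-dUTP stock contribute B, however far the free nucleotide has run.

For first-order repair, S(t) = C + A exp(−kt), where C represents baseline nicks and A represents induced ones. Your proposed ratio is therefore

R(t) = [C + B + A exp(−kt)] / (C + B + A).

Fitting this as a decay to zero makes repair look too slow. Subtracting the unirradiated lane removes C, but cancels B only if it is equal across lanes, which you have not established. Remove B physically instead.

1. Relabel the samples, adding no-polymerase and no-DNA controls with the same amount of dye.
2. Put every stopped mixture through a P30 gel-filtration spin column before loading. Repurify unless both controls are almost dark.
3. Measure the recovered DNA and compute y = (band intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms in the band).
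4. Fit y(t) − y(unirradiated) to an exponential. The half-life is ln(2)/k.

Relative values suffice, provided that mixtures of damaged and undamaged DNA at constant mass respond linearly.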